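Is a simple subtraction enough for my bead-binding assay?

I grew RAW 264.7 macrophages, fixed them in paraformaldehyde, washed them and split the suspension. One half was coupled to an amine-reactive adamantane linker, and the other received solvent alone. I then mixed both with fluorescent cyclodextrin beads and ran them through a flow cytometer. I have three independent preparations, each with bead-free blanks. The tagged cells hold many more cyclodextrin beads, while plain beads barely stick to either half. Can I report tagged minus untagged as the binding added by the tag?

Best answer: Yes, that subtraction suits your experiment.

It becomes misleading when living macrophages are exposed to adamantane. RAW 264.7 cells grown for two days with the labeling sugar Ac4ManNAda become activated without ever meeting cyclodextrin. Their CD11b rises, and their CD86 and F-actin can reach roughly the levels induced by lipopolysaccharide. Extra capture may then reflect a more adhesive cell as well as host-guest recognition, which calls for tag-only and sugar-only controls.

Your cells were fixed before they encountered any adamantane. They could no longer make adhesion receptors or build actin in response to it, and both halves had the same history while alive. Activation by the tag cannot explain your difference, so you can go ahead with the ordinary analysis.

1. Apply the same cell gate to every sample, excluding free beads, debris and clumps of cells. Confirm that the bead signal is within the detector's range.

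2. Take the mean bead fluorescence per cell for each sample and subtract that of its own bead-free blank. This removes the autofluorescence, including any added by fixation.

3. Within each preparation, calculate added binding as the corrected signal of tagged cells minus the corrected signal of untagged cells. Compare samples that had the same bead-to-cell ratio, incubation time and washes.

4. If you want the answer in beads per cell, divide that difference by the fluorescence of a single bead measured at the same settings.

5. Plot all three differences and report their mean and standard deviation. Treat each preparation as one replicate, however many cells you recorded.

Show the plain-bead readings alongside, since they indicate that coupling has not simply made the surface sticky. You can then describe your result as the additional cyclodextrin-bead binding conferred by adamantane on fixed cells.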